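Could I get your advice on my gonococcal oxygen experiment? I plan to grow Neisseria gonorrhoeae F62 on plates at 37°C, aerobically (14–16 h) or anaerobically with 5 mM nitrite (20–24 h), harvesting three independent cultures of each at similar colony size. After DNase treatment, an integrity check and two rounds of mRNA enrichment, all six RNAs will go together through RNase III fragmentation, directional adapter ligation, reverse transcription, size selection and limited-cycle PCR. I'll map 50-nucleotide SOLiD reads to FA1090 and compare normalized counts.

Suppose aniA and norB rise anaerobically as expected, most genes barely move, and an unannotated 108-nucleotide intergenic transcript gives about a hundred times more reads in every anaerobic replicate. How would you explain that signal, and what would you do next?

A read count reflects how much of an RNA was present and how efficiently it survived enrichment, fragmentation, ligation, size selection and PCR. That efficiency depends on length, sequence and folding, so a 108-nucleotide RNA could be badly over- or underrepresented relative to an mRNA. But you are comparing the same molecule between conditions, and an efficiency shared by both cancels in the ratio.

Could the libraries still invent the difference? They would have to treat this RNA about a hundred times differently in precisely the three anaerobic samples. All six are checked for integrity and processed together, and a chance PCR jackpot would not keep following the growth condition. Mapping is shared too, since any differences between F62 and FA1090 apply to every sample. With most genes steady, normalization cannot supply such a factor either, and aniA and norB show that the cells responded as intended.

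So I would read this as a real, strongly induced transcript, most likely a small regulatory RNA that the annotation missed. The exact fold change will be rough if the aerobic counts are very low, but the induction stands. FNR is the obvious candidate regulator, although your anaerobic condition also supplies nitrite and generates nitric oxide, making NarQP and NsrR plausible.

Next I would run a Northern blot to establish its size and any processed forms, and map the ends by 5′ and 3′ RACE. I would look for an upstream FNR site, an intrinsic terminator, any short open reading frame and conservation in other Neisseria. To test regulation, compare wild type and an fnr mutant after a short anaerobic shift, since the mutant will not grow anaerobically, and mutate any candidate site in a promoter fusion. Then delete and complement the RNA, and pulse its expression to find the mRNAs it controls.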